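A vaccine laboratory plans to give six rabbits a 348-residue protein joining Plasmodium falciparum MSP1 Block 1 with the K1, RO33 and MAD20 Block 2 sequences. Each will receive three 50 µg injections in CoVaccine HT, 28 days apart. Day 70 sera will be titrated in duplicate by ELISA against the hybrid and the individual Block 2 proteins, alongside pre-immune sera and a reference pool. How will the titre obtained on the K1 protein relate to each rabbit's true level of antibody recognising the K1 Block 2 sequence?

I start with what an indirect ELISA relies on: the antigen must stay on the plate, display the relevant epitopes, and share nothing else important with the immunogen. The method works well with ordinary folded proteins that adsorb through hydrophobic patches, whereas Block 2 is small, polar, repetitive and largely disordered. A short free peptide of that kind might coat poorly, but recombinant Block 2 proteins, commonly made as carrier fusions, are workable coating antigens. Their largely linear epitopes also have little structure to lose on plastic. Coating would have to be very poor to erase differences between rabbits, and a weak reference pool curve would expose that.

Next I consider the artificial junctions in the hybrid. They could attract antibodies and raise the titre against the hybrid itself. However, the separate K1 protein lacks those junctions, so antibodies that need them have nothing to bind. Any that bind the K1 portion alone do recognise K1 sequence and belong in the measurement. Junctions therefore should not appreciably inflate this titre.

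I would also check for a tag or carrier shared by the immunogen and coating protein, because pre-immune sera would not control for antibodies induced against it or against shared expression contaminants. Nothing described indicates a shared carrier, and antibodies to a small tag or trace contaminants would have to rival the response to a repetitive, adjuvanted antigen to change the reading. That seems unlikely, and a carrier-only well would check it where relevant.

I expect the K1 titre to track each rabbit's true level of antibody to that K1 Block 2 sequence, with stronger responders giving higher titres and pre-immune sera near background. It is a relative measure, influenced by avidity as well as concentration, so it supports comparisons among rabbits on the K1 protein without giving an absolute antibody concentration.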